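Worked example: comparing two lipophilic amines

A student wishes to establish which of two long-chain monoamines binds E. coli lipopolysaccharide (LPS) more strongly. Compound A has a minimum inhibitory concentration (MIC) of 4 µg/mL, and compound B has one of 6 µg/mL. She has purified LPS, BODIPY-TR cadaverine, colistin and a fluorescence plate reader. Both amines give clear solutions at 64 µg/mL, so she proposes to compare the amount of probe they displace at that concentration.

A comparison at 64 µg/mL could name the wrong winner. Monocationic amphiphiles may release much of the probe well below their MIC, but lose fluorescence from about twice the MIC, and at different rates. Mixed amine–LPS micelles are thought to quench the liberated probe. The loss can occur in clear solutions, below the amine's critical micelle concentration, and without affecting controls that omit LPS.

The student should test A at 0.5, 1, 2 and 4 µg/mL, and B at 0.75, 1.5, 3 and 6 µg/mL. Because the link to MIC is only loosely established, she should first titrate to four times the MIC under identical conditions, including LPS, and adjust each series to precede its peak.

The percentage response is 100 × (F − F0)/(Fref − F0), where F, F0 and Fref are readings of LPS and probe with amine, no addition and 60 µg/mL colistin, respectively. Points that decline beyond replicate error are reported but not fitted, and a peak does not establish saturation. The stronger apparent binder gives the greater response at the same molar concentration while both curves are rising.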